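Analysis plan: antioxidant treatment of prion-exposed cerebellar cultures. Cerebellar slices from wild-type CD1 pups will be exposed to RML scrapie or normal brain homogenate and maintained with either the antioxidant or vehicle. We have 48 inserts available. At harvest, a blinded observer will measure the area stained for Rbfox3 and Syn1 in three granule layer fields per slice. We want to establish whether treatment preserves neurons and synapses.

The primary comparison will be treated versus vehicle-treated infected slices on day 168, with day 140 secondary. Most inserts will go to these harvests, since healthy cultures can last 24 weeks. Wild-type slices roughly follow the animal's timetable: prion load levels off around week 11, but detectable degeneration takes about nine more weeks. A twelve-week endpoint would probably leave nothing to prevent. Because evidence for these dates is limited, we will first verify that vehicle-treated infected slices have lost staining relative to age-matched mocks. Otherwise, we will report the experiment as inconclusive.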